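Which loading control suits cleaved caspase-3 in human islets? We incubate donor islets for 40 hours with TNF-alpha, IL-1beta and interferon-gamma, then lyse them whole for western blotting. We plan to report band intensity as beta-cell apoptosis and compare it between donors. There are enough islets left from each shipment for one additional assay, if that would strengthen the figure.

Use total protein, but spend those spare islets finding out which cells die. A lysate cannot assign caspase cleavage to beta cells. In mouse islets, expect this mix to kill beta and non-beta cells alike, approaching half the total. Even streptozotocin, with its GLUT2 uptake route, goes from selective near 1 mM to killing nearly everything at 1.5 mM over 16 hours. Those mouse figures are tentative and set no human thresholds, so measure your own conditions.

Treat rested islets from each donor with vehicle and several cytokine dilutions, including your working strength. Combine each supernatant with its dispersed islets to retain detached dead cells. Apply a bright fixable viability dye, then fix, permeabilize and stain for C-peptide. Use counting beads to check comparable recovery.

After excluding debris, express viable beta and viable non-beta cells as percentages of all cells, leaving the dead unassigned. Divide each by that donor's vehicle percentage. Claim selectivity only if the beta ratio falls while the other stays around one. If both fall at every effective dose, report islet-cell death.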